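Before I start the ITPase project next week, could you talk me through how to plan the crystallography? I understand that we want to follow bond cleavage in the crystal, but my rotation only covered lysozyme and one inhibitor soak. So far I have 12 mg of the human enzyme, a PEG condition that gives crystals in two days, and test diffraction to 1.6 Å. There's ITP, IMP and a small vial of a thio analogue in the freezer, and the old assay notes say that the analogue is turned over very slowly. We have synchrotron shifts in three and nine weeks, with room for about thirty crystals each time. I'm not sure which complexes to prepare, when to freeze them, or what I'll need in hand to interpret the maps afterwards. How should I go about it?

Use the first shift for reference structures and rough timing, and the second to fill gaps and replicate.

- Next week, reproduce the crystals, freeze protein aliquots, and check analogue purity and turnover by HPLC. Also co-crystallise with analogue and magnesium, and let these age without topping up.
- For week three, prepare about three crystals each of apo, IMP, ITP with magnesium (products), and analogue without magnesium (unreacted), plus four aged co-crystals.
- Use the other fourteen for analogue soaks, starting at 2 mM with 10 mM magnesium. Freeze pairs from one minute to three days, including cryoprotectant in microlitre drops.
- If soaking cracks crystals, co-crystallise and freeze at different ages.

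For interpretation, you'll need ligand restraints, one reference model, shared free-R flags and HPLC of washed sister crystals. Take your product reference from the aged co-crystals once omit maps show complete cleavage. Product formed in place may keep its just-inverted pose, while IMP or ITP crystals may show a relaxed one that leaves density unexplained in partly reacted maps. If the poses match in ITPase, either will do.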